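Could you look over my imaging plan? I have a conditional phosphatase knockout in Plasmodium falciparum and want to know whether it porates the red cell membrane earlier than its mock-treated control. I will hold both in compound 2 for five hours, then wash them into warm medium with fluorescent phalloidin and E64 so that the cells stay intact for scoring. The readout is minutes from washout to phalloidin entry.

Leave E64 out of the timed comparison. Besides blocking host rupture, it can roughly double the time to vacuole rupture and poration, and may hide a difference even when both lines receive it.

Wash into phalloidin medium at 37°C, film a 30-minute pilot, and choose your window from that. Poration precedes bursting by seconds, so image quickly or report rupture as its upper bound. Use E64 separately to ask whether poration happens at all.

Results vary between labs, and evidence for masking is thin, so compare the knockout-minus-control difference with and without E64 across independent experiments.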